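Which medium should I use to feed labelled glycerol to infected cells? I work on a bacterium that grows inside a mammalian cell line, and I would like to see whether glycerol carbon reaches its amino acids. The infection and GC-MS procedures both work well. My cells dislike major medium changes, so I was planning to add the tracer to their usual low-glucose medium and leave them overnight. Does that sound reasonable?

That plan risks a false negative. The tracer has to cross the host cell, and glucose may interfere. With Listeria in J774A.1 macrophages, a mere 2.5 mM can keep the cells healthy while preventing labelling of either partner. Protect your cells by keeping the time without glucose short.

Grow them in their normal medium. At infection, wash them into glucose-free medium with 20 mM [U-13C3]glycerol and 2 mM glutamine, and use no glucose in subsequent changes. Collect them about six hours later and analyse host and bacterial protein separately.

If neither fraction is labelled, suspect delivery and draw no conclusion about the bacterium. If the bacteria are clearly more enriched than the host, they probably use glycerol directly, although they may use less when glucose is available.

This warning comes from one cell line, and the mechanism is unconfirmed. Run your own pilot with and without glucose, comparing host viability and bacterial counts as well as labelling.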